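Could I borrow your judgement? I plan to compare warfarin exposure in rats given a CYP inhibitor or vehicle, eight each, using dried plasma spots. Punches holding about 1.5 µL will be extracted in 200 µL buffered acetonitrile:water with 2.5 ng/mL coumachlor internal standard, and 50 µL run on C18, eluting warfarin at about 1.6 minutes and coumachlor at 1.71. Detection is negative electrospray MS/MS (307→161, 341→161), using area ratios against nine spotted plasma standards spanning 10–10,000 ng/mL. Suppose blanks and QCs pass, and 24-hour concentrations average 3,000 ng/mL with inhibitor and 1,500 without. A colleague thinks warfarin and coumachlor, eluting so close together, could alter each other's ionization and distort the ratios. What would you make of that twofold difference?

I'd start with how much material reaches the source. Peaks 0.11 minutes apart may overlap, so competition for ionization is possible. But the roughly 130-fold dilution leaves at most about 11 and 23 ng/mL warfarin in your extracts, alongside 2.5 ng/mL coumachlor. I would expect little competition at those levels.

To manufacture your result, warfarin would have to suppress coumachlor dramatically more in one group than the other, and do so differently from the standards. Yet the standards contain the same pair of compounds and bracket both concentrations. Any mutual suppression is therefore built into the curve, and serious uncorrected curvature would show in the QCs.

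I also wonder about the inhibitor and its metabolites, which the standards lack. They would have to coelute and shift warfarin's response twofold relative to its close analogue, from under 0.4 µL of injected plasma. That seems unlikely, and similar coumachlor areas across groups in your existing runs would offer further reassurance.

I would take the difference as real: total plasma warfarin at 24 hours is about twice as high with the inhibitor, consistent with reduced CYP-mediated clearance. Putting a number on overall exposure would require the full concentration-time curve.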